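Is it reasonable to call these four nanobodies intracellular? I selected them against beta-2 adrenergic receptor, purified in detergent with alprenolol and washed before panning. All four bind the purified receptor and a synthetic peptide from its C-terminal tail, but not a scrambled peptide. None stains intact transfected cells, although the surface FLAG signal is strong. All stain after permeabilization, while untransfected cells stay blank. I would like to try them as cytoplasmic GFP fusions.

**Best answer:** Yes, go ahead. A blank surface stain can mislead when the epitope is unknown, because some clones selected on washed, detergent-purified receptor bind the outside of cells only with a particular drug in the pocket. Those cases call for restaining with the purification ligand and several others.

Your clones, however, specifically recognize the isolated C-terminal tail, which is cytoplasmic and has no drug pocket. Adding alprenolol cannot expose it on intact cells. Record them as intracellular, make the fusions, and check for receptor-dependent recruitment to the membrane.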